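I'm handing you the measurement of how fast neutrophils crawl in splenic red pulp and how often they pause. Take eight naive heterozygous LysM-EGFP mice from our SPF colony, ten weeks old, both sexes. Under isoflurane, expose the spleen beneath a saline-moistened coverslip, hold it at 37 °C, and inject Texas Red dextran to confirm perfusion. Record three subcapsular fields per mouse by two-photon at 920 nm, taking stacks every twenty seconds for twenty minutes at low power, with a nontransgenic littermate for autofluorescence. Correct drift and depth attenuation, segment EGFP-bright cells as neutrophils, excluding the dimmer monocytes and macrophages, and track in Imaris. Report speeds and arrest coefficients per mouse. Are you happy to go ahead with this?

Tracking depends on cells moving much less between frames than the distance separating them, so I'll compare those first. A naive spleen holds roughly one to two million neutrophils in perhaps 50 cubic millimetres of red pulp, putting nearest neighbours around 15 to 20 µm apart. Crawling at roughly 5 to 10 µm per minute, a cell moves only 2 to 3 µm in twenty seconds. Links should be mostly unambiguous outside occasional clusters. Cells carried in flowing blood would vanish between stacks, but they aren't the crawling population you want.

At the slow end, a usual arrest threshold of 2 µm per minute corresponds to about 0.7 µm per frame. The centre of a bright cell can generally be located to a few tenths of a micrometre in a steady preparation, so the margin is modest but workable with drift correction. Twenty minutes gives about sixty intervals. That would truncate very long pauses, but an arrest coefficient is a fraction of observed time and doesn't require seeing each pause end.

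Cell identity deserves thought because red pulp contains many monocytes and macrophages that also express the reporter. Neutrophils are typically several times brighter, however. Blood-rich tissue could dim a deep neutrophil until it resembled a shallow monocyte, but you correct attenuation before segmenting and stay near the capsule. The littermate shows how much signal comes from autofluorescent macrophages, and naive animals should have few of the immature or activated cells that blur the distinction.

Dextran will spread through the open circulation and be taken up by macrophages, which would spoil vessel outlines but still allows a perfusion check. Cooling and light damage are addressed by the temperature control and low power, and about an hour of recording limits the time for surgical inflammation to build.

I'm happy to go ahead as planned. I'm reasonably confident that the remaining risks, mainly a few bright monocytes and slight positional jitter, are too small to distort the per-mouse results seriously.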